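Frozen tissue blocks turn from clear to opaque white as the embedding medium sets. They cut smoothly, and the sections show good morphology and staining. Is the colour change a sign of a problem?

No, that is completely normal. OCT and similar embedding media are clear when liquid and turn opaque white as they freeze, because the water in them forms many small ice crystals that scatter light. Smooth cutting, good morphology and good staining are the real tests of a block, and yours pass all three, so carry on as you are.

The colour change is actually a handy guide. Once the last clear patch, usually at the top centre, has gone white, give the block another minute or two to harden right through, then move it to dry ice or the freezer.

The only inconvenience is that you can no longer see the tissue. Orient it while the medium is still clear, and mark its position and the cutting face on the mould before freezing. For very small specimens, a dot of tissue marking dye helps you spot them as you trim.

For storage, wrap the blocks in foil and seal them in a bag at minus 80°C so that they don't dry out. Give them 20 to 30 minutes in the cryostat to reach cutting temperature, and cover the exposed face with a little fresh medium before putting a partly used block away.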